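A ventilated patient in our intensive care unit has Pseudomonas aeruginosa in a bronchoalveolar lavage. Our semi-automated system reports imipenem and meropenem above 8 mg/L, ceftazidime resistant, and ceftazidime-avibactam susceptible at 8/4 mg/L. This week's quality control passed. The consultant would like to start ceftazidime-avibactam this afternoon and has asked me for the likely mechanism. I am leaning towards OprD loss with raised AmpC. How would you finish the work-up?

Most people would confirm the MIC by broth microdilution, but agreement would not exclude a metallo-β-lactamase (MBL). Both media can be low enough in zinc for an active producer to appear susceptible. The frequency differs among collections, and the same caution applies to Enterobacterales.

Instead, run a lateral flow assay or rapid PCR for VIM, IMP and NDM before the first dose. Until then, report your explanation as plausible, with an MBL not excluded.

If it is positive, call the consultant and flag the MIC as unreliable. Whether such infections respond is unsettled, since infected tissue can also lack zinc.

Next, or if neither assay is available, check activity. Give 10 µg meropenem disks four hours in broth suspensions of the isolate with and without 5 mM EDTA, followed by a night on susceptible E. coli. If the untreated suspension shows carbapenemase activity, an increase of at least 5 mm with EDTA points to an MBL, although a serine carbapenemase can conceal it. A gene without activity may be truncated, so request sequencing before blaming the medium.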